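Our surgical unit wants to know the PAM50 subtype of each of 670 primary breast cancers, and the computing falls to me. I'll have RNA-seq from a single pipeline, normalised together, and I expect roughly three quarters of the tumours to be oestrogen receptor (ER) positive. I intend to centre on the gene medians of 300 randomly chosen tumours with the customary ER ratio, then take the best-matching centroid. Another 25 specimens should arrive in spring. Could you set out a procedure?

Classify twice, using the first calls only to build a better reference for the second. With your present plan, expect about 5% of calls to change if you draw a different 300 tumours, despite the ER matching. Some tumours correlate almost equally with two centroids, and the small shift in gene medians between draws changes the winner. Recentring on the average of within-class averages (AWCA) cuts that disagreement to about 1–2% in RNA-seq.

1. Put all 670 normalised profiles on the log2 scale, and keep an uncentred copy.
2. Draw 180 ER-positive and 120 ER-negative tumours for a 60/40 subset. Subtract its gene medians from all 670 profiles.
3. Give each tumour the provisional subtype whose PAM50 centroid has the highest Spearman correlation with it.
4. Return to the uncentred copy and average each gene within each provisional subtype. Use the whole cohort here, including the tumours you did not draw.
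5. For each gene, average those subtype means with equal weights, so that Luminal A counts no more than HER2-enriched. Leave Normal-like out of this average if it is scarce. The resulting 50 values are your reference.
6. Subtract that reference from the uncentred log2 values, and assign subtypes again by highest Spearman correlation.
7. Record the gap between each tumour's top two correlations, and flag the near-ties. The second pass makes labels more repeatable, which does not establish that they are biologically correct.

Send the surgeons the calls from step 6 with their flags, and store the reference alongside the pipeline settings. Those settings matter because carrying a reference between quantifications, such as RSEM and FPKM, lowers agreement. In spring, quantify and normalise the 25 new specimens in the same way, subtract the stored reference from their log2 values, and classify them directly.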